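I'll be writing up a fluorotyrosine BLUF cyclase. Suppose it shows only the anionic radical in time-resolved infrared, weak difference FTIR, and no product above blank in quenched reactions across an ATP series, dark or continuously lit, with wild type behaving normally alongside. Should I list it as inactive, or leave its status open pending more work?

An absent transient and a faint difference spectrum make a shaky basis for a negative. Signals of that kind can pass over slow buildup and pre-existing activity, which is probably how some spectroscopically silent cyclase manages respectable catalysis.

But that trap requires the spectra to stand in for turnover, and I'd have turnover measured directly. Continuous light would give any buildup its opportunity, and the dark reactions would expose an already active population. The ATP series covers a shifted KM, and wild type shows that the assay works.

I'll list the variant as inactive under the conditions tested, give the detection limit as usual, and move on with the write-up.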